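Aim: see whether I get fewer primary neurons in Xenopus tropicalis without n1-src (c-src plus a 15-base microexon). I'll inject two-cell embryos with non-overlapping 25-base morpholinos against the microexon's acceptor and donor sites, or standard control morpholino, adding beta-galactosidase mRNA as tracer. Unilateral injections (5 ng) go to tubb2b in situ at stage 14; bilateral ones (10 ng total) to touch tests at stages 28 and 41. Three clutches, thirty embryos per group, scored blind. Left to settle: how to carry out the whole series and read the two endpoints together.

Since both isoforms come from one pre-mRNA, I first considered whether you would lose c-src too. Masking a microexon's splice sites should mainly cause skipping, which joins the flanking exons in frame and produces ordinary c-src mRNA. Depletion would require substantial intron retention or cryptic splicing, which is unlikely with the constitutive sites untouched. Because n1-src is a minor, neural isoform, the extra c-src should also be small overall.

Morpholino toxicity or developmental delay could reduce both staining and movement. Your doses are reasonable, though, and matching phenotypes from two non-overlapping sequences in normally formed embryos would make that explanation unlikely.

I would go ahead, injecting each morpholino separately, with 5 ng into one blastomere or 5 ng into each. Take bilateral siblings at stage 14 for RT-PCR across the microexon to confirm that n1-src falls while c-src persists. Fix unilateral embryos at stage 14, develop the tracer with Red-Gal, then perform the in situ. Compare tubb2b-positive cells in the medial, intermediate and lateral stripes between sides, and compare those ratios with control morpholino embryos. For bilateral embryos, apply a consistent touch at stages 28 and 41, scoring any response separately from normal escape swimming.

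Let tubb2b answer the neuron-number question and treat touch as functional support. Reduced staining and impaired responses with both morpholinos would support a requirement for n1-src in primary neurogenesis. Recovery by stage 41 could reflect morpholino dilution or later neurogenesis and would not overturn the early result. Poor responses with normal staining would instead suggest a later or functional defect.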